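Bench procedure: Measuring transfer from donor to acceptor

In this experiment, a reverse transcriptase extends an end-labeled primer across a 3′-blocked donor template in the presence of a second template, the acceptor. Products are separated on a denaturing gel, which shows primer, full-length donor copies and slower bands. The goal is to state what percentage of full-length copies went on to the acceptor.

Identify what the slower bands contain before counting them. Correctly sized products can arise without acceptor, through jumps to the end or interior of another blocked donor, or through free primer starting at template ends.

1. Run no-acceptor and primer-plus-acceptor controls, and check annealing on a native gel, to expose these routes.
2. Measure finished, unswitched copies, including non-templated additions, as U. Measure each slower region as I. Skip length normalization, since labels count molecules.
3. Sequence about 100 independent molecules per region, amplifying independently of acceptor sequence so that side products remain visible.
4. Among all reads, find fraction c with a properly primed, complete donor copy, and fraction a with that copy continuing into acceptor.
5. Report 100 × Σ(I × a) / [U + Σ(I × c)], which credits only acceptor-containing switches. Without reads, report the longer-product fraction as an upper bound.
6. Check that the inferred donor-derived signal roughly matches the no-acceptor lane. The evidence for mixed bands rests on one enzyme, the formula is unvalidated, and amplification can distort the fractions.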